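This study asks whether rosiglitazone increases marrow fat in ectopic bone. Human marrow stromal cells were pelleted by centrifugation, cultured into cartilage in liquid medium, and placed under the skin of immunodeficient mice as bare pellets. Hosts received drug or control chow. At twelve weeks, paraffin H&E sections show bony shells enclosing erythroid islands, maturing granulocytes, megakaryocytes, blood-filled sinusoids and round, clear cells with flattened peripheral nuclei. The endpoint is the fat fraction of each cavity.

Adipocytes will be identified by routine morphology. Clear spaces become ambiguous when cells are delivered in a carrier such as Matrigel, whose remnants can resemble fat for weeks and must be told apart with perilipin and a lipid stain. These pellets were implanted bare, so there is no carrier to leave such pockets. The cavities also contain the mixed precursors, megakaryocytes and sinusoids that distinguish marrow-like tissue from an infiltrate. Measurement can therefore proceed on the existing H&E slides.

1. A reader blinded to diet will examine evenly spaced levels through each ossicle.
2. The reader will outline the cavity, excluding bone and cartilage.
3. Smooth, thin-rimmed clear profiles will be traced as adipocytes, omitting vessels and tears.
4. Fat fraction will equal summed adipocyte area divided by summed cavity area.
5. Values will be averaged within each mouse, and the difference between diets will be reported with a confidence interval.

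The result will describe the adiposity of the ossicles. It will leave open whether the fat cells are human or mouse.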